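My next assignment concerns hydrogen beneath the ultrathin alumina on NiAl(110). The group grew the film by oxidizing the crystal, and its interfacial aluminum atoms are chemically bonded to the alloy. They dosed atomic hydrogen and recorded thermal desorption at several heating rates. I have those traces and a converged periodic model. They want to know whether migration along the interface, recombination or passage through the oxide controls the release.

The bonds between the oxide and the alloy settle how I should treat this film. They tie it to the substrate, so it cannot glide as a whole to accommodate a hydrogen atom.

I would worry if this were a weakly held sheet in an unknown position. Its alignment could then change barriers considerably, and I would carry two pathways into the kinetics, one fully free and one allowed to move only vertically. Here bonding establishes the alignment, and a second series would spend computer time on an uncertainty I don't have.

I'll proceed normally from the converged model, relaxing the oxide, hydrogen and upper alloy layers while holding the bottom layers fixed. One set of nudged elastic bands will cover migration, recombination and passage through the oxide at the relevant coverages. I'll obtain constants from k = (k_BT/h) exp(−ΔG‡/k_BT), simulate the heating ramps, and compare them with the traces. Changing each step's forward and reverse constants by the same factor will then show which one moves the desorption peak.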